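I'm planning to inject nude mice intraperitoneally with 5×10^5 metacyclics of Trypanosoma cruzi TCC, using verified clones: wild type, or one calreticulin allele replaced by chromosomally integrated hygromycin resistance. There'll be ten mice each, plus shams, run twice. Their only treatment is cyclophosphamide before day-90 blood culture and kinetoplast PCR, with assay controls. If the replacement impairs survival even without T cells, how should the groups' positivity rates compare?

If this experiment misled you despite clean shams and assay controls, I would first look back at the inoculum. Those controls cannot tell whether both groups received equally viable metacyclics. Calreticulin helps the parasite resist complement, so selecting metacyclics with serum could injure the mutant before injection, and a count padded with epimastigotes would also lower its effective dose. However, at 5×10^5 parasites, a modest counting error is unlikely to turn persistent infection into clearance. Counting motile metacyclics in each preparation should keep the difference small.

Next I would ask whether the parasites at day 90 still carry the defect, since there is no hygromycin selection in the mice. An episome could be lost readily, but your marker has replaced a chromosomal allele in a verified clone. Restoring the gene would take a rare event such as gene conversion, followed by outgrowth in several animals. That is unlikely to erase a group difference, and you can genotype recovered parasites.

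The last possibility is that TCC is so attenuated that both groups read negative, even though the assays detect their positive controls. This would be a greater worry in immunocompetent mice. Here, the absence of T cells, the large dose and cyclophosphamide all favour detectable wild-type infection, and kinetoplast PCR targets a highly repeated sequence. Your wild-type group will show directly whether there is enough positivity for a comparison.

If the replacement impairs survival without T cells, expect fewer positive mice in the mutant group than in the wild-type group in both runs, possibly none, with shams negative. PCR will probably detect more positives than culture, but both should point the same way. That would support a persistence defect that does not require conventional T cells, although negative blood would not prove clearance from tissues.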